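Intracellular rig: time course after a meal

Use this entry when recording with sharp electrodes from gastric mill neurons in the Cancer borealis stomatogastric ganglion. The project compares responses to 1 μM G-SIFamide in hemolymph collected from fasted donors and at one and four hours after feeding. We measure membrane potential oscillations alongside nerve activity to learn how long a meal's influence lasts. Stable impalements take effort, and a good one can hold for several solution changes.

1. Randomly assign each ganglion one collection time. A single dose of peptide in hemolymph depresses gastric mill activation for hours, so running through the samples would manufacture a time course. Rotating their order cannot restore the lost response.
2. Never confirm responsiveness with 10 μM peptide in saline, because this desensitizes too.
3. Monitor the inferior cardiac neuron throughout. Its prolonged bursts, one second or more with pyloric interruptions, mark this rhythm more dependably than lateral and dorsal gastric alternation.
4. Record hemolymph alone and then with fresh peptide, for 15 minutes apiece, to separate their effects.
5. Dissect a new ganglion for the next sample, however good the impalement. Healthy resting potentials and peptide-driven pyloric acceleration do not demonstrate gastric mill recovery, and neighboring cells have shared the same bath.
6. Compare collection times using one value per ganglion, because its cells and recording segments are not independent.
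7. Pilot any other dose or peptide before reusing preparations. Carryover there is uncertain, so verify that the strongest treatment evokes the same rhythm twice.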